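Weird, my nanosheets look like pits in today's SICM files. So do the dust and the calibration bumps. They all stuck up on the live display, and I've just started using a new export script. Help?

The new export script is almost certainly inverting the z axis. Dust and calibration bumps can't all have become pits, and the correct live display says the measurement itself was fine. Many instruments store piezo extension, which increases as the pipette moves down, and only flip it for display.

Open one raw calibration file in the instrument software or your old exporter, and compare a line profile with the new output. If the profiles are mirror images, multiply the height channel by minus one, then level it and set the substrate to zero. Look for a dropped minus sign in the scale factor, or a subtraction written as background minus data. If the numbers already show bumps as high, the colour map is simply reversed and only the plotting needs changing. If neither fits, check that the script exports the height channel rather than current.

There should be no need to rescan. Keep the raw files untouched, fix the script and export everything it has handled again, redoing any masking or thickness measurements, since those may have treated the sheets as background. Before running the batch, confirm that the calibration bumps have the right height as well as the right sign, and that an asymmetric feature isn't mirrored in x or y. Keep that file as a test for future script changes.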